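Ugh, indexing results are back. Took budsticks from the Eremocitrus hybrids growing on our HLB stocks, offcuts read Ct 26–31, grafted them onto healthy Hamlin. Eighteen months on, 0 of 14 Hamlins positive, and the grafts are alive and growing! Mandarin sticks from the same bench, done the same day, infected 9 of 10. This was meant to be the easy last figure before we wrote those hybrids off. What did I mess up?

Probably nothing, and I wouldn't write those hybrids off. The mandarins transmitted and your grafts took, so you may have found useful resistance. PCR detects DNA, while indexing asks whether there are enough living bacteria to establish an infection.

My best bet is that the infected stocks kept feeding bacteria into scions where they multiply poorly or die. Next is a low or patchy live dose, especially if the mandarin offcuts read much earlier. Less likely, the hybrid unions have phloem connections too poor for good transmission, though their growth argues against that.

The quickest check is already on your bench. Test the hybrid shoots growing on the Hamlins, using petioles, bark and a sliver of the original stick, with a plant internal control. If they're negative after 18 months away from infected stocks, the hybrids probably can't sustain the infection. If the new growth is positive, look at low titre or restricted movement across the union. Test the Hamlins' fibrous roots too, since leaves can miss infection.

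Then test leaf midribs on the source hybrids. Their stems can read strongly positive right to the tip on an infected stock, so sampling higher won't settle it. If it's still unclear, repeat the indexing with mandarin sticks of matched Ct. Last, cut the source hybrids and mandarins back to 5 cm above the union to draw bacteria into regrowth, and test new leaves after 30 days. If only the mandarins have positive leaves, call the hybrids "apparently resistant, with bacterial DNA in stems."

Keep all 14 plants and the figure, report "no transmission detected," and follow up with a psyllid challenge before claiming more, since low-level infection remains possible.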